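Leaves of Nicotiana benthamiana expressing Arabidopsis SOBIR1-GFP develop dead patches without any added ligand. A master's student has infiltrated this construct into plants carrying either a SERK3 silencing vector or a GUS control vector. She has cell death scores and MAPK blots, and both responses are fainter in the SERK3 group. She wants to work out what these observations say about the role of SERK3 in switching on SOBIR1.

As a simple model, let output S increase with R × a, where R is receptor amount and a is activity per molecule. A fall in S implicates a only if R has not fallen.

Inactivating SOBIR1's kinase raises R, which tempts us to assume that silencing SERK3 does likewise. In fact, silencing lowers R, for reasons still unproven. Measure the drop by immunoprecipitating from equal total protein about 40 hours after infiltration with P19.

To isolate a, we must hold R steady. Use unsilenced plants and co-express a neutral control, wild-type BAK1 or the untagged dominant-negative variants D416N and C408Y, each separately. Adjust inocula until SOBIR1 levels match.

Next, stain the immunoprecipitated receptor. Pro-Q Diamond intensity scales with R × p, where p is phosphorylation per molecule, our proxy for a. Subsequent Sypro Ruby staining scales with R, so division cancels abundance:

Relative phosphorylation = 100 × (Pro-Q/Sypro) for the sample ÷ (Pro-Q/Sypro) for the control.

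Kinase-dead SOBIR1 indicates background. Lower ratios and less death than with wild-type BAK1 support a signalling role, without proving direct transphosphorylation.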